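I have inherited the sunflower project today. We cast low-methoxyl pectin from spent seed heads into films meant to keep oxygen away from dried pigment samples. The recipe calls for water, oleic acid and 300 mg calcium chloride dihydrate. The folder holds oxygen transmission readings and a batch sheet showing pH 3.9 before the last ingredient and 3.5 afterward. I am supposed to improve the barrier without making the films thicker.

The pH falls when the chloride goes in, landing right on pectin's pKa. That leaves half my carboxyl groups protonated and poorly placed to bind calcium. Propionate, a weak base, should take me toward 4.8 and let less oxygen through, presumably by allowing more crosslinks. I want identical moles of calcium, so I will replace the dihydrate with 300 × 1.27 = 381 mg anhydrous calcium propionate and recheck the pH. Since reports conflict, I need several films with each salt, tested at our cabinet's humidity, with every permeance multiplied by thickness.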